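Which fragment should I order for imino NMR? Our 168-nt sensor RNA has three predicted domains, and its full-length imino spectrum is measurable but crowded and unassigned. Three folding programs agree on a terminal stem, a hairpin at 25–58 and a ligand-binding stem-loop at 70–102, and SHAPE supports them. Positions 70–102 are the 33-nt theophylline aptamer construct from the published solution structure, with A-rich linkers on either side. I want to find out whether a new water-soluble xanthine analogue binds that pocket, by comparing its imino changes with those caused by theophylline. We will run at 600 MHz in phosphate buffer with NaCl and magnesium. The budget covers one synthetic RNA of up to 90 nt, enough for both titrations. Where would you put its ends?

Your question concerns one pocket, and positions 70–102 already match a construct whose solution structure is known. That makes the 33-nt aptamer the obvious order. What would have to be true for it to mislead you?

The main danger in cutting out a domain is that it folds differently alone, or loses a partner needed for binding. Agreement among folding programs would not exclude that, and SHAPE does not directly identify pairing partners. Here, however, the excised piece is itself the construct that folds and binds theophylline in isolation. Its closing stem lies within those boundaries, and the A-rich linkers give little reason to suspect that you are cutting through a helix.

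Could the rest of the sensor alter the pocket? It might shift the affinity through a tertiary contact, but nothing you describe points to one, and your immediate question is whether the analogue can occupy the site. Extending to 25–102 would fit the budget at 78 nt, yet it would restore much of the crowding and complicate assignment.

Fraying may weaken the terminal imino signals, but the informative changes should come from the internal binding core. Adding linker residues would do little for those. Phosphate can tie up some magnesium, which tight binding needs, but both titrations share that buffer, and theophylline will reveal whether the conditions are adequate. At this size, 600 MHz should resolve enough peaks for the comparison.

The analogue need not reproduce every shift, since its substituents differ. Changes at the same core residues, especially the appearance of similar newly protected iminos, would support binding in the same pocket.

Order exactly positions 70–102, with no added flanks, and divide it into two identically folded samples. Run theophylline first and confirm that the expected bound-state imino signals appear before using the second sample. I am very confident in these ends, although whether the analogue binds remains for the titration to show.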